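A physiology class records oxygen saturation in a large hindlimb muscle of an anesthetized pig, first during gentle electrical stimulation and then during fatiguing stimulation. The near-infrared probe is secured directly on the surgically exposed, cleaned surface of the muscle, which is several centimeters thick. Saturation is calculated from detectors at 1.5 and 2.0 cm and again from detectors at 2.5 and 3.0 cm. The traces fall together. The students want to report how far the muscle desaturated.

Begin by asking what the light passes through. When a probe sits on intact skin, even a few millimeters of fat occupy part of the volume sampled by both detector pairs. Fat desaturates less than working muscle, so both pairs can show similarly blunted falls. Such recordings call for measuring fat thickness and relating it to each subject's fall.

Here the probe rests on the muscle itself. There is no overlying fat to dilute the signal and no thickness to adjust for, so the ordinary analysis is appropriate.

For each pair, add the oxygenated and deoxygenated concentrations to obtain HbT = HbO + HbR, and calculate SmO2 = 100 × HbO/HbT. Both concentrations include myoglobin. Average SmO2 over a steady period of gentle stimulation and over the end of fatiguing stimulation, then subtract the second value from the first.

Report this fall, in percentage points, as the desaturation of the sampled muscle. State where the probe was placed, and note that the choice of separations made little difference.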